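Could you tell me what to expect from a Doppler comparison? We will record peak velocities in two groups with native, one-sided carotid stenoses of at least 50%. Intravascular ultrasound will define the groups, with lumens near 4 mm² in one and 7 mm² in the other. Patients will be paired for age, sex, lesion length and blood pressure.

Comparing groups on an indirect sign invites trouble, because another trait can shift the sign. In fungus-infected Arabidopsis, the least stunted families can carry the most fungus, probably because development speed affects both traits.

The carotid candidate is length. From about 7 mm, longer lesions can show faster jets at equal area, and so look too tight. The cause is unknown and findings are mixed, so unmatched cohorts should check velocity against length divided by area.

To create a false gap, however, length must differ between groups, and your pairing prevents that. Run the ordinary paired comparison, and expect higher average velocities through the smaller lumens, with some overlap.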